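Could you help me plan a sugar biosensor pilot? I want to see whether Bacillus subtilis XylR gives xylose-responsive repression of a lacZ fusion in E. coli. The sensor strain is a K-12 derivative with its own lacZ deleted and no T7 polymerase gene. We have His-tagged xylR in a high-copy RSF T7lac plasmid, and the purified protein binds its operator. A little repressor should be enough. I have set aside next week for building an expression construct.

The useful detail is that you need little protein and already have a lac operator in front of a high-copy gene. Such plasmids can give IPTG-dependent expression without T7 polymerase, possibly through transcription by the host enzyme. Your week of cloning may be unnecessary.

Put the purification plasmid into the sensor strain and grow cultures with 0, 3, 5, 10 and 15 µM IPTG, adding 100 and 1000 µM to find the upper range. Collect them at OD600 0.6 and probe equal amounts of total protein for the His tag. Choose a low dose that gives a clear band, then hold it constant while you vary xylose.

Run empty vector under the same conditions. That is your repressor-free reference, since cultures without IPTG may still contain XylR.

Support for this behavior is narrow and may not extend to a Bacillus protein, so let the blot decide. Build a construct with a host-recognized promoter if XylR is undetectable or its level stays flat. If the finished sensor needs XylR fully switched off, use a tightly regulated low-copy system.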